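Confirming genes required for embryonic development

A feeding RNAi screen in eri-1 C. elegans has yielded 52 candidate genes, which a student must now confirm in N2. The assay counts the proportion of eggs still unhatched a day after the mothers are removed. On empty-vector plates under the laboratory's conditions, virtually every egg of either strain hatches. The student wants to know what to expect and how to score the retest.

Counts of this kind arise when RNAi depletes a product the embryo needs, so that development stops before hatching. An enhanced strain often crosses that threshold with clones that leave wild-type embryos enough product to survive.

Moving hits between these strains takes extra care when the measurement can both rise and fall, as dye intensity can. Deeper silencing, or silencing in additional tissues, may then give an effect opposite to that in wild type. Here, however, control lethality is essentially zero. No clone can push it appreciably lower, and ordinary confirmation is appropriate.

Feed stage-matched N2 mothers each clone on replicate plates, alongside empty vector and a known embryonic-lethal clone. For every plate, calculate lethality = unhatched eggs/(unhatched eggs + larvae). Test for an increase over empty vector, treating plates as the replicates and allowing for the number of clones tested.

Expect lower penetrance overall, because knockdown is weaker and the candidates were selected for high scores. Report each as confirmed or unconfirmed. A lost phenotype may simply reflect insufficient depletion, so it does not show that the gene is dispensable.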